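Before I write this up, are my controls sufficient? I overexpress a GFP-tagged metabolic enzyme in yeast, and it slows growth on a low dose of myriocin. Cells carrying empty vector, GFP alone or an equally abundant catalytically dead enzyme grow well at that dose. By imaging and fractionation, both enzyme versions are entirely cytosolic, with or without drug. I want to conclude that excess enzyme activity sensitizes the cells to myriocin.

Yeast with impaired sphingolipid synthesis can mishandle abundant proteins that are sent to the plasma membrane, so even GFP can form puncta and hinder growth once it has a lipid anchor. When a test protein goes to that membrane, soluble controls miss this burden, and an inert anchored control is needed.

Your enzyme stays in the cytosol under both conditions, however. Your controls already share its location, and an anchored GFP would model a load that the enzyme does not impose. Go ahead with the set you have.

Using the same vector and promoter throughout, spot serial dilutions of independent transformants on inducing plates containing myriocin or solvent. After about three days, divide growth on drug by growth on solvent for each construct. Compare the active enzyme chiefly with the dead version, since that pair matches in abundance and location.

If the active enzyme's ratio is reproducibly lower, you can report that its activity sensitizes overexpressing cells to myriocin. Finding the metabolic connection responsible would be a separate experiment.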